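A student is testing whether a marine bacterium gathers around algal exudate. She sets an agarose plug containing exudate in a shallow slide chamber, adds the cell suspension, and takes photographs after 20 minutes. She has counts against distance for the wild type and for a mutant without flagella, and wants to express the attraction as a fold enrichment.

**Can the mutant supply the denominator?**

Not near the gel. Expect almost no mutant cells there, then a plateau farther out. Dividing by nearly zero exaggerates attraction.

**Why would they be missing?**

Loading probably leaves cell-free liquid around the plug. Swimmers cross it in seconds, while non-swimmers may need hours. This explanation is untested, so check whether cell-sized beads are excluded too.

**What should she divide by?**

She should use wild type around a plug without exudate, imaged at 20 minutes. Scale each profile to its distant plateau, then divide at matching distances.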